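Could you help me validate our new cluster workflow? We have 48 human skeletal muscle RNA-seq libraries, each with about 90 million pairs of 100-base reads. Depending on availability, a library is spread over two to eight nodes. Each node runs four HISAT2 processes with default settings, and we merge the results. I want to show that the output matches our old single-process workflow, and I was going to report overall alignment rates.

Those rates will probably agree to within 0.1 percentage point even though the outputs differ. Each HISAT2 process learns splice sites from the reads it has already seen. You might expect less evidence to leave more ties unresolved, but learned sites seem chiefly to expose further placements. A process that sees only part of a library misses some, and calls otherwise multimapped reads unique. Here is how to measure that.

1. Count processes, because each learns separately. Your two to eight nodes amount to 8 to 32 chunks.
2. Stop letting availability determine the split. Choose one small count for all libraries, such as one multithreaded process per socket on a fixed allocation.
3. Align a representative library unsplit, in 8 chunks and in 32. Include your chosen count if it differs. Run both extremes, since four times as many processes may not even double the shift.
4. Compute 100 × (merged − unsplit) / unsplit for unique reads and secondary alignments. This is the most important comparison. Anticipate a gain of around 1–2% in the former and a loss of around a tenth in the latter. Check whether multimapped reads fall by about as many as unique reads rise, which points to relabeling.
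5. Match unique reads across runs by name and mate, and count changes of chromosome or position. Expect somewhat under 1% to move. Compare mismatch rates too, which may edge upward.
6. Look into any shift that runs the other way or greatly exceeds these sizes.

Do not report the extra unique reads as improved accuracy. These expectations have a thin basis, the explanation has not been tested directly, and depth, read length, annotation or version could change them. Using `--no-temp-splicesite` with a shared junction list in both workflows should remove the cause, but that remedy is unproven, so repeat the comparison if you adopt it.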